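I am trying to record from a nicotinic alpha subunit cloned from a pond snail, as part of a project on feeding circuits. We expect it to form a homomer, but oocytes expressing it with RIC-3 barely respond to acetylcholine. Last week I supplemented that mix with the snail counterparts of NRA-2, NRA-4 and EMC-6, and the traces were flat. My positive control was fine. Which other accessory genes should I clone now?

Hold off on cloning, because those three are still candidates. Accessory effects do not simply add up, and a mixture can silence a receptor that its members would each rescue. The evidence comes mainly from one nematode receptor, so check directly in yours. Inject four groups: receptor with RIC-3, and that baseline plus NRA-2 only, NRA-4 only or EMC-6 only. Record them side by side through at least day three, and repeat the winner in fresh oocytes. Then try one extra helper at a time, keeping it only if current exceeds that of the winner.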